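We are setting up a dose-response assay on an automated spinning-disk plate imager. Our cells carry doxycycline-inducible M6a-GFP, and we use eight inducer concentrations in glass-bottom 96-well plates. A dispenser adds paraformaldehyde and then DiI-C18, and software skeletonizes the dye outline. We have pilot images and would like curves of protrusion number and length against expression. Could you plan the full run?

Change the channel that the software traces. DiI can fill thin induced tubules incompletely, so the wells with the most tubules may lose the most signal, flattening your curves despite uniform dispensing.

1. Skeletonize M6a-GFP. Run a parallel induction series with GFP on a non-tubulating protein that reaches the surface, and compare at similar membrane brightness. Uninduced wells lack a traceable tag, and soluble GFP shows thin tubules poorly.

2. If you need one stain across all wells, including uninduced ones, switch both constructs to a red tag and try NBD-C6-sphingomyelin. It reaches tips better but overlaps GFP. Fix in 4% paraformaldehyde for 30–60 minutes, stain at 5 µM in PBS for 1–3 hours at room temperature, and wash gently without detergent.

3. Validate that stain across the induced doses, since the evidence is qualitative and from a single protein. Trace both channels independently in the same cells. Detection is stain count divided by tag count, and coverage is stained length divided by tagged length for matched tubules. Examine the longest ones closely. If either ratio is below one by more than repeat-tracing error, change labels or optimize and revalidate.

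4. Image the tag in both lines live, run the dispenser's fixation program, and revisit those positions. Fixation can shorten protrusions or roughly halve their number, though M6a losses are unmeasured. Step 3 cannot reveal structures missing from both channels. If counts or lengths fall, run the plates live with brief, gentle exposures.

5. Set a length threshold beforehand, such as 5 µm, and start with about 30 cells per condition. Export all lengths and classify detached fragments separately.

Compare repeated fast frames, because fixed tubules can still tremble. Add any M6a antibody only after fixation, since it can collapse live tubules. Label the output as protrusions, because many may be retraction fibers.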